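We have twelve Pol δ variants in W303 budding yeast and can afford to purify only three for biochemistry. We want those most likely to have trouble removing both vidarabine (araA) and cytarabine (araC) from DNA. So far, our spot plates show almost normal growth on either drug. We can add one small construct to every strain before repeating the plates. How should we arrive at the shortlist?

The usual construct pairs human ENT1 with deoxycytidine kinase (DCK), but DCK activates araA poorly, so interesting variants could look unaffected.

Consider what produces a weak spot. The drug enters, receives its first phosphate, becomes a triphosphate and obstructs replication. Polymerase differences show only if the earlier steps work. Native uptake suffices on suitable medium, leaving the first phosphorylation as the main bottleneck. Both added genes should therefore encode kinases.

Integrate human adenosine kinase (ADK) for araA and human DCK for araC, with no transporter. These assignments follow substrate preferences and would need single-gene strains to confirm. Plate on defined medium lacking thiamine, adenine, uracil and leucine, after repairing the corresponding auxotrophies.

Titrate each drug from around 10–20 μM until the engineered parent grows but an engineered Pol δ proofreading mutant struggles. Follow threefold spot dilutions for five days. Because activation also shapes each spot, blot for both kinases. Purify the three variants most sensitive to both drugs that retain parental kinase levels and a parental gemcitabine response.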